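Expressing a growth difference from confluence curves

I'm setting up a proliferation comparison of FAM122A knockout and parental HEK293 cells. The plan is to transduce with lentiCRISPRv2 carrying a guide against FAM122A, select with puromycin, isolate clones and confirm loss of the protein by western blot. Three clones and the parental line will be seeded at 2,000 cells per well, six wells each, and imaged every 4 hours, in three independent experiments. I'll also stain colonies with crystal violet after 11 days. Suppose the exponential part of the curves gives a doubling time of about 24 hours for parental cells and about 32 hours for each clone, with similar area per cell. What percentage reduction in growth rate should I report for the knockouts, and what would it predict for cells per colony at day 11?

Confluence measures covered area, so smaller or less spread cells could be mistaken for fewer cells. Here area per cell is similar, and a constant area difference would not alter the exponential slope anyway. The curves therefore track net cell accumulation, including both division and death.

If FAM122A had no effect, slower growth could still arise from cloning or off-target cutting. However, chance clonal variation would tend to scatter the doubling times, whereas all three clones show the same substantial eight-hour increase. A shared guide or vector effect remains possible, but it would have to impose a similar, sizeable penalty on every clone, which is less likely than an effect of the confirmed protein loss. Re-expressing guide-resistant FAM122A would secure that attribution without changing the calculation.

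Growth rate is ln 2 divided by doubling time, giving 0.0289 per hour for parental cells and 0.0217 per hour for the knockouts. Their ratio is 24/32, or 0.75, so the figure to report is a 25% reduction in growth rate. The 33% figure describes the increase in doubling time.

Eleven days is 264 hours, allowing 11 parental doublings and 8.25 knockout doublings. Starting from single cells, this predicts about 2,050 versus 300 cells per colony, so knockout colonies would hold about 15% as many cells, a nearly sevenfold difference. These figures assume uninterrupted exponential growth, and a plating lag or crowding would lower the counts and somewhat narrow the gap.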